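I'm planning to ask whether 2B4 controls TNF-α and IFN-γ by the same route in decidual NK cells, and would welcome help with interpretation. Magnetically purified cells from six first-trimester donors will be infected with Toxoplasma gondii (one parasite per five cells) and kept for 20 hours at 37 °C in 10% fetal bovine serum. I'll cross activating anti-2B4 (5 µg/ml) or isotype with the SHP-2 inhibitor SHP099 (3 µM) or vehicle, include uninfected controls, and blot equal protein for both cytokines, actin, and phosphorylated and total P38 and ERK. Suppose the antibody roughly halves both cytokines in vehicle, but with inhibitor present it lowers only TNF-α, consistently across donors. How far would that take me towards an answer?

It would take you a good way. That pattern supports different routes, with 2B4 lowering IFN-γ through SHP-2 and lowering TNF-α by a route that does not need SHP-2 to the same degree.

The strength lies in comparing antibody with isotype within each inhibitor condition. Could SHP099 simply be killing the cells and erasing the response? That is unlikely, because 3 µM for 20 hours is a modest exposure, and the antibody and isotype wells share it. More tellingly, the same cells still respond to 2B4 by lowering TNF-α, whereas general toxicity should blunt both responses.

Calculate the antibody-to-isotype ratio for each donor, with and without inhibitor, and test whether the inhibitor shifts it more for IFN-γ than for TNF-α. Lower phosphorylated-to-total ERK with SHP099 would support target engagement. If the antibody's effect on one kinase disappears while its effect on the other persists, you would have a candidate branch for each cytokine, which selective P38 and MEK inhibitors could then test.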